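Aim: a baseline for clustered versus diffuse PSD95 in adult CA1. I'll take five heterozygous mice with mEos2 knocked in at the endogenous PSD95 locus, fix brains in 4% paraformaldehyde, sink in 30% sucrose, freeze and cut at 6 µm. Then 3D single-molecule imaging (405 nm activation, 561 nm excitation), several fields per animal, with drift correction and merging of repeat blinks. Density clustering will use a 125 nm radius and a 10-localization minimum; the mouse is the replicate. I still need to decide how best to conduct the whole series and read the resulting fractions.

Only about half the PSD95 will be tagged, and only some mEos2 will be detected. Could real synapses then fall below the threshold and count as diffuse? A typical postsynaptic density holds roughly 300 copies. Half tagged and roughly half detected leaves about 75, mostly within a few hundred nanometres, comfortably above ten within 125 nm. Very small assemblies and those cut by the section surface may be missed, but ordinary synapses will be found. Merging blinks keeps single molecules from posing as clusters.

Keep fixation time, CA1 layer, imaging depth and analysis settings constant. Process the mice together and interleave their imaging. Use sparse activation and image each field to near exhaustion, so that local counts are comparable. Measure background in an untagged section, and report sensitivity to modest changes in radius and minimum count.

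Proceed as planned. Calculate clustered over total merged localizations for each mouse, then report all five values with their mean and spread. Read the remainder as diffuse PSD95, including assemblies too small to meet this definition.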